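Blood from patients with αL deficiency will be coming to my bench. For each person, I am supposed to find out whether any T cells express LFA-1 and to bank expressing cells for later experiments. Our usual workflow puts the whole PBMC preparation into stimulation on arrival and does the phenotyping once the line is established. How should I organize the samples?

I must set aside PBMCs before stimulating anything, stain them for αL and T cell markers, and sequence *ITGAL* in any positives. Established lines stain negative for LFA-1 even when the patient has revertants. CD3/CD28 expands deficient cells normally, but neither it nor PHA seems to expand revertant memory cells.

Since that failure is only loosely documented, I'll run a five-day division dye assay and attempt a revertant line only if the positives divide. For the bank, I'll correct the mutation in each deficient line, then sort and expand the αL-positive cells.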